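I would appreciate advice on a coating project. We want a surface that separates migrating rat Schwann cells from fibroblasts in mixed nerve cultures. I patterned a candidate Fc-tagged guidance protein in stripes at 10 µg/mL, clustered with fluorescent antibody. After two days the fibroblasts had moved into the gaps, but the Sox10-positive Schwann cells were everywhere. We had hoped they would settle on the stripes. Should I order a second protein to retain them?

Test your current protein at 50 µg/mL or more before buying another. The fibroblasts tell you that it is active and sufficient for their repulsion. They cannot tell you how much is needed to halt a Schwann cell, and trapping can demand a denser coating than avoidance does.

Begin with one cell preparation split between 10 and 50 µg/mL stripes. If your tag is human Fc, reasonable starting amounts of fluorescent anti-human IgG are 30 and 80 µg/mL, respectively. For each condition, prepare Fc-only stripes with the same molarity and antibody concentration, so that nonspecific sticking is not mistaken for success.

Let the stripes coat for 30 minutes at 37°C, then cover the surface with laminin and poly-L-lysine. Start at roughly 750 cells/mm² and fix after two days. Those are neuronal culture conditions, so seed more sparsely if your larger cells become too crowded to move.

Next, count Schwann cell and fibroblast bodies independently. A combined count could look uniform precisely when separation is working. Convert each count to a density using the corresponding area, and calculate D_on/(D_on + D_off). You want a dose at which Schwann cells exceed 0.5, fibroblasts fall below it, and both remain near 0.5 on Fc.

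Should the Schwann cells still show no preference, stain for a signal downstream of your protein's receptor. A difference between cells on and off the stripes argues for raising the dose again. Should they accumulate, record their movement to learn whether they actually stop, since attraction and adhesion can also enrich cells. Perturbing the pathway offers a further check.

The fivefold margin rests on narrow evidence from mouse neurons, and Schwann cells may not stop on this protein at any dose. One side-by-side culture is a cheap way to check before replacing it.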